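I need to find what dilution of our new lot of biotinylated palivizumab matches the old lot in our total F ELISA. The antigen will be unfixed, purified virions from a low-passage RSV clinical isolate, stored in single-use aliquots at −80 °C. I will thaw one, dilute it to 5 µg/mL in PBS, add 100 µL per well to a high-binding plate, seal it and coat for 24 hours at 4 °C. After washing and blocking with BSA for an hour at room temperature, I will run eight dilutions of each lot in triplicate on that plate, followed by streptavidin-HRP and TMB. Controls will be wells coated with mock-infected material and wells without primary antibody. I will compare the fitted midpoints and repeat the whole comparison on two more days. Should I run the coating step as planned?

A day in PBS is a long time for unfixed RSV. The virions are fragile, and their F protein is metastable, so thawing, dilution and adsorption to plastic could each flip some of it from the prefusion to the postfusion form. I cannot assume that a clinical isolate will hold its shape, even at 4 °C. But would my antibody notice? Palivizumab binds antigenic site II, which is present in both forms, so a shift between them should leave plenty of target. Lost infectivity does not matter either, because I only need F to stay on the plate and be recognised.

The amount of F is less certain, since it makes up only part of the 0.5 µg of virion material in each well. A sparse coat would weaken the signal, while a very dense one could deplete dilute antibody and move the midpoints. Still, 5 µg/mL is an ordinary coating concentration, and both lots will meet the same antigen, from the same aliquot, on the same plate. Variation in coating should largely cancel in the ratio of their midpoints. Sealing limits evaporation, and single-use aliquots give all three days the same freezing history.

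Host proteins carried through purification could add background, particularly if one lot is more heavily biotinylated and stickier. My mock-coated wells should reveal that, and the wells without primary antibody will show any direct binding of streptavidin-HRP. A difference in biotin labelling could also change the maximum signal, so when I read the fits I will check that both curves reach similar upper plateaus before treating the midpoint ratio as a dilution factor. That uses data I am already collecting.

I am confident that the coating will support a fair comparison, although only the three runs can tell me how precise the factor is. Shortening the incubation would protect a conformation this antibody does not need, and fixing the virions could alter the epitope it does need. I will coat for 24 hours at 4 °C as planned.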